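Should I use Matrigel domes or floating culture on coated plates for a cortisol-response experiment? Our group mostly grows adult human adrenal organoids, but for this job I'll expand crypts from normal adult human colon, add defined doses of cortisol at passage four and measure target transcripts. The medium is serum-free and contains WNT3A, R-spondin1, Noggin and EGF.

Best answer: Steroids from serum would be the common concern, but you aren't using any serum. Embedding primary cells does raise the question of how they form organoids. A gel probably obstructs cells that divide little and must collect into clusters. Your group's adult adrenocortical cells are an example: they grow adherently in Matrigel and are mostly lost at passaging, so they belong in matrix-free suspension, where they expand until about passage three.

That difficulty requires a dependence on clustering. Colon crypts contain self-renewing stem cells that can each produce an organoid, and basement membrane matrix is their established support. Choose the domes. Mix the crypts with cold Matrigel, let the drops set at 37°C, cover them with your colon medium, and split roughly weekly until your passage-four treatment.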